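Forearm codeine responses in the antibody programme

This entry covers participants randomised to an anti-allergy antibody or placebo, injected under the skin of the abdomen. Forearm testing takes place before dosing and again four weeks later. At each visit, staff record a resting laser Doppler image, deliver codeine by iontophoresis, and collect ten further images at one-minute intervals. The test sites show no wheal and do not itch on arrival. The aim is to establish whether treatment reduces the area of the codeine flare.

Use the standard comparison between treatment groups.

1. Confirm the dosing site and date. Extra controls are needed when a pretreatment is injected into the skin about to be imaged, because vessels can dilate there without itch or wheal. A 100 µl saline injection gives around 3 cm² of flare, and 1 mg furosemide adds another 3–4 cm². Here the dose enters the abdomen four weeks earlier, so the forearm carries no injection flare and needs no injection-only sites.

2. Check that room temperature, rest period, scanner distance and iontophoresis settings matched across visits. Each can alter the recorded response.

3. Calculate a threshold for every site at every visit as resting pixel mean + 2 × standard deviation. This allows for differences in resting perfusion between people and days.

4. Calculate flare area as the number of adjoining pixels above threshold around the codeine site × pixel area. Requiring the pixels to adjoin keeps scattered noise out of the total.

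5. Average the ten areas from each visit. Repeated images of one site are not independent observations, so each visit should contribute a single value.

6. Compare the antibody and placebo groups at week four, with the pre-dose area as a covariate. This accounts for people who naturally respond strongly or weakly. Report the adjusted difference and its confidence interval as the treatment effect, with no further background subtraction.

7. Tabulate itch and wheal separately. A treatment can change either without a matching change in perfusion.

8. Review this entry if an amendment introduces injections at the test site. The sizes in step 1 are thinly supported, and reports from different groups are mixed. Establish local values by scanning drug and saline sites without codeine before adopting such a design.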